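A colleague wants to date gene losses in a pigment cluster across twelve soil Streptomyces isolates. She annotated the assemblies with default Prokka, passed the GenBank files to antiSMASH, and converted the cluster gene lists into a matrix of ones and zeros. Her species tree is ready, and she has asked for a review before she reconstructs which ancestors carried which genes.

Rebuild the matrix before reconstructing anything. Default Prokka deletes coding sequences that overlap predicted RNAs, even a doubtful tRNA on the opposite strand. antiSMASH inherits those deletions, and your tree would display them as evolutionary losses. Switching on gene finding will not help, since it skips annotated records. Give antiSMASH each isolate's unannotated nucleotide FASTA with `--genefinding-tool prodigal`, then score the genes again by protein similarity and order. Check the remaining zeros with tblastn against the assemblies, and only then map losses onto branches.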